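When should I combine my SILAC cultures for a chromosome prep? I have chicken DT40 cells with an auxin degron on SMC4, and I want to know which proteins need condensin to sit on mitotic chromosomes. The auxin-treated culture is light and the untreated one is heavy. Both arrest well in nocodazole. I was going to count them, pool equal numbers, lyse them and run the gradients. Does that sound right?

Combine them after the gradients. Chromosomes lacking condensin appear to be fragile, and you could lose about half of them relative to controls, even in one tube. Everything they carry would then look depleted. Histone normalization alone may not repair this, possibly because it also inflates contaminants that were never lost.

1. Pick an auxin treatment that leaves about 80% of cells mitotic, and grow extra treated cells.
2. Purify each condition separately and identically, pooling about three preps apiece.
3. Measure DNA with PicoGreen, in its linear range, before adding SDS.
4. Mix equal DNA masses. For a mass m that the smaller pool can supply, take volume m/c of each, where c is that pool's concentration.
5. Check that all core histone ratios are near one, then report log2(R_protein/R_H4), with R as light/heavy.

If the histones remain unequal, recheck the DNA assay and consider a real change before using H4. The fragility explanation is an inference from one cell line, so compare your own DNA yields per mitotic cell. Confirm key hits by imaging intact cells, since you only measure chromosomes that survive.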